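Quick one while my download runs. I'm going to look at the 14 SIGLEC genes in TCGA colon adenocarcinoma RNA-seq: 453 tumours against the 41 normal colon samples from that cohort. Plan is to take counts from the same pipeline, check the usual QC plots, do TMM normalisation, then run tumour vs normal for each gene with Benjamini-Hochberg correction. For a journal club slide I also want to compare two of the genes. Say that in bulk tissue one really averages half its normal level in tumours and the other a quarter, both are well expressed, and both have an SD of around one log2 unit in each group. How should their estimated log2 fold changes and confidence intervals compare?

If the slide turned out wrong despite clean QC, where would I look? I would first suspect a shared offset, because TMM assumes that most genes are not shifting in one direction, and tumours differ broadly from normal colon. Any residual scaling error would move both log2 fold changes by essentially the same amount, though. It is probably small beside a twofold change, and it cancels from the gap between the genes.

I would next ask whether the more strongly reduced gene approaches the counting floor, where noise would widen its interval and pseudocounts would compress its fold change. That would need very low counts, whereas both genes are well expressed and have the same stated SD. Differences in immune cell content could explain why SIGLEC levels fall, but they would not make these bulk estimates wrong.

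That leaves the arithmetic. A half is −1 on the log2 scale and a quarter is −2. The standard error depends on spread and sample size, not on the size of the change, so for each gene it is about 1 × √(1/453 + 1/41), or 0.16. The 41 normals supply most of that uncertainty. Accounting for patients who contributed both tissues might adjust it modestly, without changing the comparison.

I would expect estimates near −1 and −2, with 95% confidence intervals of about equal width, roughly ±0.32. That gives approximately −1.32 to −0.68 and −2.32 to −1.68, with the actual centres varying a little through sampling. The intervals should be clearly separated, and both genes should comfortably survive correction across 14 tests. I would plot them on the log2 axis, where the second gene shows twice the effect with the same precision, and label them as changes in bulk tissue expression.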